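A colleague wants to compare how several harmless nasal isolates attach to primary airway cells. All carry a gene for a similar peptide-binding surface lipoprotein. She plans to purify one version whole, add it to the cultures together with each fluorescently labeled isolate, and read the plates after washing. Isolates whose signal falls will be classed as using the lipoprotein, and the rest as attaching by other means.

Adding the whole protein and looking for a fall is the standard approach, but it assumes that the protein can only block. One that binds both bacteria and host cells can couple them. In Lactobacillus plantarum, the oligopeptide-binding protein Lp_0018 does this on carcinoma cells, raising adhesion around ten- to thirtyfold at 10 µg/ml. Her lipoprotein might act similarly on airway cells, putting an isolate that uses it in the wrong class. I recommend the following changes.

1. Before anything else, test the tagged protein by flow cytometry on each intact isolate and, separately, on the airway cells. Count weak bacterial binding as binding, since it can be enough to double adhesion. Look for clumps, which may also inflate the signal.

2. Compare the whole protein with bovine serum albumin in a small adhesion assay. Wherever it neither binds the isolate nor increases attachment, keep it as the competitor.

3. For the other isolates, make a version without the bacteria-binding region. In this family, start by dropping the N-terminal region and retaining the substrate-binding domain. A structure prediction could guide the cut.

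4. Repeat both binding tests. Accept the fragment only if it binds airway cells and has lost bacterial binding, and move the boundaries otherwise.

5. Run fragment, whole protein and albumin in neighboring wells at 10 µg/ml each. Add labeled bacteria at an OD600 of about 0.5, incubate for an hour, wash three times with phosphate-buffered saline, and compare each signal with albumin.

6. Allow for modest effects. The L. plantarum fragment usually takes away a quarter to two thirds of adhesion, and a cell line can show no response. Retry a flat result with a higher dose or other airway cells.

7. Follow inhibition with deletion and complementation where feasible, as other adhesins may occupy the same sites.

She should run the first two steps now, and classify each isolate only with a competitor that has passed those checks.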